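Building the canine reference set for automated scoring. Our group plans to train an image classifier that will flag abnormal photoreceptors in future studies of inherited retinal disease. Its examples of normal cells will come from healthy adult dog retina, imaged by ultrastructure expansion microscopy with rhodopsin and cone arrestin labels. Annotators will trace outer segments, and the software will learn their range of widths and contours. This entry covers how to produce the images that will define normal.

The reference set is largely decided at fixation. Adult dog retina given the mouse protocol's 15 minutes in 4% paraformaldehyde (PFA) has severely damaged, unevenly swollen outer segments after expansion. A classifier trained on those would learn preparation damage as healthy anatomy.

1. Immerse the eyecup in 4% PFA for 3 hours, followed by 2% PFA for 24 hours. This preserves both rods and cones visibly better. Less time may suffice, but the minimum has not been determined.
2. Wait until both baths are finished before cutting 5 mm punches and lifting the retina off the pigment epithelium. Whether the injury occurs at dissection or in the gel is unresolved, and waiting addresses both.
3. Use unfrozen punches. Long-fixed archive material can be expanded as 20 µm cryosections, even after a decade frozen, but it carries mild outer segment damage that does not belong in a shape standard.
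4. Expand by the routine procedure, for which 90 minutes of denaturation at 95°C is suitable. Record each gel's factor to put the images on one scale, expecting about four.
5. Confirm that each label is bright enough to trace. Certain antibodies stain weakly or not at all after long fixation. If one does, test intermediate times and inspect shape again before changing the protocol.
6. Approve batches by looking at the outer segments themselves. Basal body and connecting cilium widths are unaffected by brief fixation and can pass a ruined batch.
7. Leave rod calyceal actin out of the annotations. It becomes undetectable after expansion even in long-fixed tissue, although the cone signal survives.
8. Check the preparation separately before scoring young or diseased retina, since its benefit is established for normal adults. Compare neighboring pieces fixed briefly, long-fixed after peeling and long-fixed before peeling, with shape graded blind.

Admit an image to the training set only if its eyecup completed both fixation stages before dissection.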